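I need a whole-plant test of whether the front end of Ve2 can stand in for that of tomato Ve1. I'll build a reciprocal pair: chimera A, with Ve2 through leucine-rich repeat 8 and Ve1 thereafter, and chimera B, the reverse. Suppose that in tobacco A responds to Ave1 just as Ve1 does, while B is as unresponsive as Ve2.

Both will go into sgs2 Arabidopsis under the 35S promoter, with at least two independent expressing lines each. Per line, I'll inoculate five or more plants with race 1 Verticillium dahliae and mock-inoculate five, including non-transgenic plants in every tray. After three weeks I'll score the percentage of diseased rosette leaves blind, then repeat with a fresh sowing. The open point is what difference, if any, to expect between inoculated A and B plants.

Let's begin with what we are scoring. Yellowed and wilted leaves reflect fungal colonisation, but also ageing, root damage and any stress caused by the transgene. Mock plants from each line reveal those backgrounds, while inoculated non-transgenic plants in each tray show whether infection worked. If neither chimera functioned, we would see both become about as diseased as those non-transgenic plants.

Could the host hide a working receptor? The sgs2 mutation impairs RNA silencing and increases susceptibility to Verticillium. To erase our contrast, though, it would have to disable Ve1 signalling or let the fungus overwhelm it. Ve1 works through surface receptor partners such as SOBIR1 and BAK1, which this host retains, and Ve1 can confer race 1 resistance in Arabidopsis. Greater susceptibility is more likely to give us clearly diseased controls, while reduced silencing helps keep the transgenes expressed. A full-length Ve1 line would be a useful benchmark if we want to call A's protection equivalent.

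We should also ask whether tobacco cell death predicts resistance, since the two can be separated. Here A responds just as Ve1 does to the very effector that race 1 supplies, so recognition and activation appear intact. B fails even with Ave1 supplied directly, and most of its sequence comes from the non-protective receptor. We have no particular reason to expect either behaviour to reverse.

We should therefore expect inoculated A plants to have a clearly lower percentage of diseased rosette leaves than B plants at three weeks. A should look much closer to its mocks, perhaps with mild symptoms, while B should resemble inoculated non-transgenic sgs2. That would show that Ve2's front end, through repeat 8, can stand in for Ve1's, while Ve1's front end is insufficient to make Ve2 protective.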